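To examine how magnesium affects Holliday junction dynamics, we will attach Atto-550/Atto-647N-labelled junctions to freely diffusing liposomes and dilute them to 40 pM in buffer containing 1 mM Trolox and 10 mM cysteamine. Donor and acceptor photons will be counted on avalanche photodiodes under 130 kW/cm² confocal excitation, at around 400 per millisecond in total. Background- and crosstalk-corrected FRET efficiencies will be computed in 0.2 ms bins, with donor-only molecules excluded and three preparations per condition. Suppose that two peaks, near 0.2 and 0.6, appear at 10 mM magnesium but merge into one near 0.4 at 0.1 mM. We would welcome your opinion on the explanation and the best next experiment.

The peaks at 10 mM fit the two stacked conformers. Switching between them passes through an open form and accelerates as magnesium falls, so exchange well within 0.2 ms would yield one peak near their average, 0.4. A persistently open junction could also give intermediate FRET, however, and 0.1 mM is low enough for appreciable opening. The histogram alone cannot separate these cases.

Dark states or saturation under intense excitation are unlikely to cause the merger. The same illumination resolves both peaks at 10 mM, Trolox and cysteamine suppress dark states, and 400 photons per millisecond implies only a few percent dead-time loss at most. About 80 photons per bin gives shot noise of roughly 0.055, well below the peak separation.

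The likeliest explanation is a real magnesium effect, with conformer exchange becoming too fast for the bins. The best next experiment is a titration from 10 mM down to an EDTA control, recording photon arrival times for donor–acceptor cross-correlation or photon-by-photon likelihood analysis. Fast exchange predicts an anticorrelated component that quickens as magnesium falls and persists after the peaks merge, while a mainly open junction predicts loss of its amplitude. Repeating one condition at lower power would confirm that the relaxation is conformational.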